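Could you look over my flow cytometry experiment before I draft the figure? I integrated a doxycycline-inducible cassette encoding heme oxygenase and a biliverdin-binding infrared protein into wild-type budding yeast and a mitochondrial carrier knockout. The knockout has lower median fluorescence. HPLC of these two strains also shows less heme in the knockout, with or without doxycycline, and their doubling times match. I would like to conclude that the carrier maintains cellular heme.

You need one more pair of strains first: wild type and knockout without the cassette. Your sensor makes its signal by breaking down heme, and even an integrated copy may be expressed without doxycycline. If the knockout responds differently to that drain, cytometry and HPLC can agree on a deficit that becomes a surplus once the cassette is gone. Matching doubling times do not exclude this.

Grow the cassette-free pair alongside the induced and uninduced pairs, using the same medium and harvest time and several independent cultures. Quantify heme chemically per unit biomass in all six groups, since the cytometer cannot read it without the sensor.

For each pair, calculate R = knockout heme / wild-type heme. Base your claim about the carrier on the cassette-free R. Then estimate log(R with cassette) − log(R without cassette) with a confidence interval. An interval clearly away from zero means the effect depends on the cassette.

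Evidence for reversal is limited and comes from bacteria, so your result may well hold. This comparison will tell you.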